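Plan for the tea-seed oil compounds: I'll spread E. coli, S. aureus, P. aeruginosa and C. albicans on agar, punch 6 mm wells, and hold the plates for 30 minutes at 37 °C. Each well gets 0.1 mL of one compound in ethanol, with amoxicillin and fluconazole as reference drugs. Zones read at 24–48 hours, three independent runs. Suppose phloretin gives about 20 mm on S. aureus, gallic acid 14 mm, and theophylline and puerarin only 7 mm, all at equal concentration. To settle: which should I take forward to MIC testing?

A compound diffuses out of its well and prevents growth wherever its concentration stays high enough, so zone size reflects both potency and movement through agar. The diameters include the 6 mm well. The clear margins are therefore 7 mm for phloretin, 4 mm for gallic acid and just 0.5 mm for theophylline and puerarin.

No ethanol-only well is listed, so could the solvent explain the zones? Every compound is delivered in the same 0.1 mL, and two give only 7 mm. Ethanol may account for those thin rims, but it cannot account for 14 or 20 mm. Poor diffusion is also unlikely to be hiding strong activity, since theophylline and puerarin are fairly small and have appreciable water solubility. Zones need not rank the two active compounds exactly, and broth dilution will resolve that.

Take phloretin and gallic acid forward to MIC testing against S. aureus, with phloretin first and the usual matched solvent control.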